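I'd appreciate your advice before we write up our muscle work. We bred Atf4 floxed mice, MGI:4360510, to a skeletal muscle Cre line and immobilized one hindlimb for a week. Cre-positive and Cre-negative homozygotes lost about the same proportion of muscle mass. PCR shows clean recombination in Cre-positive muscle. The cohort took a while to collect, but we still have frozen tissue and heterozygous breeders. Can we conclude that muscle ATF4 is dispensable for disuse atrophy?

Calling ATF4 dispensable could mistake a comparison of two knockouts for evidence that the gene does nothing. MGI:4360510 has been reported to behave as a null without Cre, because its cassette disrupts the splice donor following exon 1. Recombination PCR would still look perfect. The protein evidence is limited to sensory ganglia from one colony, but assume that muscle is affected until you show otherwise.

Sequence the insertion junctions in your stock. Then intercross your breeders to obtain Cre-negative homozygotes and true wild-type littermates. Watch for small eyes, low weight and fewer than a quarter homozygotes at weaning.

Most importantly, culture muscle cells from both genotypes, induce ATF4 with thapsigargin, and blot them together. Verify the stress response by PERK phosphorylation. Divide the homozygote band by the wild-type band after correcting for background and loading.

A value near zero means your cohort cannot answer the question, and you need another validated allele or muscle-targeted knockdown. An intermediate value means repeating with wild-type controls. Your comparison stands if induction and phenotypes are normal and Cre removes the protein.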